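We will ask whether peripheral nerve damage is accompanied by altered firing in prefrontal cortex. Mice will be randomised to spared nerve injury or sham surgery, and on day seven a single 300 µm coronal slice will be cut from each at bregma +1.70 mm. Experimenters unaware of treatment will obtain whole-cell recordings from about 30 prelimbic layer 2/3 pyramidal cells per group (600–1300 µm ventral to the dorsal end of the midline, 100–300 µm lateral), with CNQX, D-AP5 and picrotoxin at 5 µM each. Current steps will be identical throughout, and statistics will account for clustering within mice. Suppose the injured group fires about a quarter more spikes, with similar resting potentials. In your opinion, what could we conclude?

You could conclude that nerve injury increases the evoked firing of prelimbic layer 2/3 pyramidal cells at day seven, provided the difference holds in the clustered analysis. Randomisation, sham surgery and blinding support attributing it to the injury, and similar resting potentials argue against the cells simply starting out more depolarised.

The blocker concentrations are low, particularly for D-AP5 and picrotoxin, so some synaptic transmission may persist. However, background input in a slice is sparse, CNQX will suppress most fast excitation, and both groups receive the same mixture. The remainder is unlikely to produce a quarter more spikes during direct current injection. Increased intrinsic excitability is therefore the reasonable interpretation.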